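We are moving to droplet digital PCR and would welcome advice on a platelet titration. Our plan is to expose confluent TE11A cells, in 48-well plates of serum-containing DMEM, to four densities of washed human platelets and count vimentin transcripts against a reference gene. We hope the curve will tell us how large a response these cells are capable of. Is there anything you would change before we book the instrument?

I would change the medium. Digital PCR will count the transcripts precisely, but cells in ordinary DMEM will not have made as many as they can. Platelet induction of vimentin mRNA in confluent TE11A cultures is stronger when the calcium chelator EGTA is present at 2 mM, and that holds however you count the RNA.

Replace the medium, add EGTA, and dispense the platelets without delay. Include about 2 × 10⁷/mL, a density that works for citrate-washed platelets, and a zero-platelet point that also gets EGTA. Leave the mixture on for 18–20 hours, then rinse and isolate RNA.

Check your dilution closely in those small wells. You are aiming to roughly match DMEM's 1.8 mM calcium, and going past 3 mM nearly extinguishes the induction, for reasons that are unknown.

Should you extend the titration to another line, run calcium-equimolar EGTA beside untreated medium before treating a flat curve as weak responsiveness. For the present plate, hold EGTA at a final 2 mM in every well and vary only the platelets.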